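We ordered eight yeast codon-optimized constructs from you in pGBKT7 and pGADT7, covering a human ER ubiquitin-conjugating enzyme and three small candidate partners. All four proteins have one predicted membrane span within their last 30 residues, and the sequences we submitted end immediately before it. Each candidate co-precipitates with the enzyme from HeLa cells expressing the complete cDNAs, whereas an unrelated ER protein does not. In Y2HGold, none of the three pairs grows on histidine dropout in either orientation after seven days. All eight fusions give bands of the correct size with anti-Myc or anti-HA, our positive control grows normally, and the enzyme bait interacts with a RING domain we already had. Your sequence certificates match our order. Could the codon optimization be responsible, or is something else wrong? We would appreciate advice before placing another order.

Codon optimization is very unlikely to be responsible, since all eight fusions are expressed and the enzyme binds your RING domain. More likely, binding needs the omitted membrane spans, which were present in your HeLa experiments. The helices may contact each other directly or hold weak partners together.

Restore each helix and tail through the native stop codon, in the same vectors. Your existing inserts can be extended by PCR, so complete resynthesis should be unnecessary. Tail-anchored proteins can activate GAL4 reporters with their anchors intact, although success with yours is not assured.

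Test full-length, singly truncated and doubly truncated pairs in both orientations, on histidine and adenine selection. Include empty vectors and an unrelated tail-anchored ER protein to detect nonspecific helix association.

Also repeat the co-precipitation with full-length and truncated proteins side by side.

- If truncation abolishes binding but full-length GAL4 pairs stay negative, use split-ubiquitin, with N-terminal tags so they face the cytosol. Deletion also changes localization, so swap in an unrelated ER anchor to test whether the helix sequence matters.
- If binding persists, suspect a bridging protein or modification absent from yeast, and test purified proteins.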